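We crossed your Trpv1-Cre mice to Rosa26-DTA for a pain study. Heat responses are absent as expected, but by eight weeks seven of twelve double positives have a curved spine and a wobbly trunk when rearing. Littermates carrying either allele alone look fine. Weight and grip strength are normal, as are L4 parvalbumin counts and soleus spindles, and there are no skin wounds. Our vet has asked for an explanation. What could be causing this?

My best guess is loss of back muscle proprioceptors. Some express Trpv1 before birth, so Trpv1-Cre can switch on DTA in them, and proprioceptive loss can cause scoliosis in mice. Your normal results fit, because soleus is a limb muscle and back proprioceptors are a small minority at L4, though plentiful in thoracic ganglia. That link is unproven in this cross, so I'd check these possibilities in order:

- Back proprioceptors may be missing. Compare parvalbumin and Runx3 counts in T6 to T9 DRGs, and absolute numbers of innervated erector spinae spindles, across affected mice, unaffected double positives and controls. Stain lumbar cord for VGLUT1 and ChAT, looking for fewer boutons on median column motor neurons (back) with the lateral column (limb) spared.
- The skeleton may be affected directly, through loss of its sensory innervation or Cre activity outside neurons. Radiographs or microCT will show vertebral malformations or poor bone, whereas curved but normally formed vertebrae favour a neuromuscular cause.
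- Cre may be active in central neurons or trunk muscle. Examine cord and paraspinal histology, and use a tdTomato reporter cross to map recombination, including in thoracic proprioceptors. Adult TRPV1 staining cannot reveal the lineage.

Start with radiographs while you arrange the histology, and tell your vet that this appears to be a genotype-related effect, with loss of position sense in the back suspected but unconfirmed. Meanwhile, score posture and weight weekly, provide floor-level food, and agree endpoints for progression or laboured breathing.

Trunk instability could confound your pain assays, so if it persists across litters, switch to adult ablation with resiniferatoxin, which depends on current TRPV1 expression and should spare these neurons.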